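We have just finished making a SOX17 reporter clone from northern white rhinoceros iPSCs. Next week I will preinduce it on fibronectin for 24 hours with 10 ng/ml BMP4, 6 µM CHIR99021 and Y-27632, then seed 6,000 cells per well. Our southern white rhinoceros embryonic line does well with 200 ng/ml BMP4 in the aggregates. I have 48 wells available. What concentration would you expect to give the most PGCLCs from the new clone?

Make zero added BMP4 your leading candidate for the aggregates, and give twelve wells each to 0, 20, 75 and 200 ng/ml. For an induced line like yours, expect the lowest dose to do best, with no initial rise in the curve.

Copying the embryonic line's dose could cost you much of your harvest. Following BMP4 and CHIR99021 preinduction, continued BMP4 can inhibit PGCLC formation. The first day may provide all the added BMP these cells require, though that explanation is unproven. Leave BMP4 in that step.

Bring undifferentiated cells and the reporter-free parent to the cytometer to place your gate. The zero wells cannot serve as negatives, because a substantial share of their cells may be true PGCLCs.

At day 4, rank conditions by percent positive and by positive fraction times live cells per aggregate. Verify that the winning population expresses SOX17, TFAP2C, POU5F1 and NANOS3 and has turned down SOX2.

This expectation has little replication behind it and could be clone-specific, so repeat the series from another passage before settling.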